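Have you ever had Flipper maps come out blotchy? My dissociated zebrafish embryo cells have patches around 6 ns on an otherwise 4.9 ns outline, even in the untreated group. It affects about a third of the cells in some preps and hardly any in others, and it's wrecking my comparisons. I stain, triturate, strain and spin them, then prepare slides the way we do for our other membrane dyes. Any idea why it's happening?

I would suspect the slide preparation first, particularly if you put a coverslip straight onto a small drop. That can squash cells and press membrane against glass, changing tension and lipid packing in ways Flipper reports but ordinary membrane dyes don't. Differences in drop volume and drying would explain the variation between preps. Let live cells settle in a glass-bottomed dish, or use a spacer at least 0.1 mm deep. Skip any mountant or poly-lysine while troubleshooting, since these can also disturb the membrane.

Does your slide routine include fixation? Trituration and straining can stretch membranes, and fixing stained cells before they recover may preserve patches of long lifetime. This is uncertain in zebrafish cells, so compare aliquots fixed immediately and after 10 and 30 minutes of rest. If the patches fade, rest every prep equally before fixing.

The next candidate is stained yolk or membrane debris stuck to the cells, which easily passes through a strainer. Those patches tend to be bright, bulge outwards and match particles in transmitted light. Deyolk thoroughly and add a gentle wash, spinning at about 300 g for three to five minutes.

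The last is damage or probe uptake during dissociation, since you stain first. Triturate gently with a wide-bore tip, allow 20 to 30 minutes of recovery, and then stain the live cells, using 1 µM Flipper for about 15 minutes at 28 °C without serum or BSA.

To tell these apart, split one prep between your usual slide and an open, uncoated dish, then image both immediately and 20 minutes later, including a few z-stacks. Patches that appear only on the slide, lie near the glass or worsen as it dries point to mounting. If both samples have them, see whether free debris also reads about 6 ns, and add DRAQ7 to unfixed cells to check whether the blotchy ones are leaky. Check the patches' photon counts too, because dim regions can give spuriously long fits that disappear with more binning. Repeat on a second prep if the first happens to be clean.

If patches persist on healthy, rested, unconfined cells, they may be real membrane differences. Compare median membrane lifetime per cell, with prep as the replicate, and report the patchy fraction separately. That also helps with your existing data, whereas excluding pixels for reading high would bias it.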